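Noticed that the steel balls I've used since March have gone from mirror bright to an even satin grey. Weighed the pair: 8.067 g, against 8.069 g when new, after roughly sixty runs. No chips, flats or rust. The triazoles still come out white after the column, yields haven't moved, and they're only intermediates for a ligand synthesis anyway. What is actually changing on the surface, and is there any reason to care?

That is normal wear, and there is no reason to care for your purposes. Repeated impacts cover the polished surface with microscopic dents and scratches, so it scatters light instead of reflecting it like a mirror. A thin oxide film may add to the grey. An even satin finish is just what healthy, used milling balls look like, and they grind as well as new ones.

Your loss is 2 mg in 8 g, or about 0.025%, which averages roughly 30 micrograms per run. The jar will shed a little too, but the column removes that sort of metal debris, and your steady yields and white products give no hint of trouble.

Keep using them, and dry them promptly after washing. There is no need to polish them or brighten them with acid, which can start pitting. Replace them if you eventually see cracks, flaking, pits or flats, or if the weight starts falling much faster.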